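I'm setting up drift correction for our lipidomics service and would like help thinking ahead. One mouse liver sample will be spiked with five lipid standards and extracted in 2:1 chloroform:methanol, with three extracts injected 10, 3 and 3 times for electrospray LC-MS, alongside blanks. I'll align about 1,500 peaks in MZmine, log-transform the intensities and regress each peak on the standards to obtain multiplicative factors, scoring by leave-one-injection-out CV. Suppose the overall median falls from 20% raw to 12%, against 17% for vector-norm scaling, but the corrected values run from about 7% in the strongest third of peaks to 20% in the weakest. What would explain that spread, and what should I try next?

I start with what the standards can see. They report variation shared across peaks, such as injection volume, recovery and spray response. They cannot predict a particular peak's ion-counting noise, baseline subtraction or integration error, all of which matter more as the signal shrinks. If independent errors add in quadrature and 7% is the floor common to all peaks, the weakest third needs roughly 19% of additional noise to reach 20%. That is quite ordinary near the detection limit.

Could five standards simply represent the weak peaks badly? Ion suppression depends on retention time and lipid class, so some peaks will be poorly matched. To explain the whole gradient, though, weak peaks would have to cluster in the uncovered classes or elution windows. Most classes contain both abundant and minor species, so I expect this to be secondary.

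I also wonder about fitting six coefficients to fifteen injections in each fold. Where the standards predict nothing, that could inflate the held-out CV by roughly 30% of its value, so some weak peaks may get worse. The 12% already includes that penalty, so the advantage over 17% stands for these injections, although it mostly describes reinjection of extracts the model has already seen.

My reading is that the correction works and exposes an intensity-dependent noise floor. I would next plot raw and corrected CV against intensity within retention windows, inspect a few dozen weak peaks for bad integration, misalignment or gap filling, and remove features close to the blanks. Then I would try ridge regression, tuned inside each fold, so that noisy peaks receive gentler correction. A dilution series would test the explanation directly, since the same peak should become noisier as it weakens. If it does, I would improve integration or load more where linearity allows, adding standards only where strong peaks also correct poorly.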